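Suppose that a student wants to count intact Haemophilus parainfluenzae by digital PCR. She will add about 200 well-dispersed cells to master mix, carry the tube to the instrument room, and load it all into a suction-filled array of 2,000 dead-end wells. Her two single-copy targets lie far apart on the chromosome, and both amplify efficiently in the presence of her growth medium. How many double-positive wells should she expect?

Inhibition is the first concern with an unextracted sample, but both assays work in this medium.

Simple occupancy statistics give about 190 double positives. That figure, however, assumes that every particle survives a journey in a liquid designed for an enzyme. When a particle disintegrates before a sample is subdivided, its markers drift apart, and the evidence that they belonged together is lost. The same event inside a compartment loses nothing.

Here the vulnerable interval runs from the pipetting to the loading. Gonococci are known to lyse in alkaline solutions, including PCR reagents. Whether this Haemophilus does so must be tested, but another delicate Gram-negative organism gives grounds for suspicion. If it does, she will see fewer than 190 doubles and a surplus of singles, and may conclude that her culture was already breaking down. The shortfall cannot be calculated beforehand, and a brisker walk would only reduce the time available for damage.

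To have grounds for expecting 190, she should confine the cells before they encounter the reagents. She loads them alone in 2.5 µL of fresh medium, leaving the wells partly empty. She then adds 8 µL of PCR mix containing 5 µL of 2x master mix, and seals immediately with oil. Plate counts across a dilution series will test her recovery, and a premixed chip run alongside should reveal whether the original order loses cells.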